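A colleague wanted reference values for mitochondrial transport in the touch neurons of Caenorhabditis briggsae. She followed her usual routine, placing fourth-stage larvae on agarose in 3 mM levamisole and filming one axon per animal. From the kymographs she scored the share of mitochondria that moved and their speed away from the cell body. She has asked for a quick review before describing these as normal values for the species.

Her values describe drugged animals. In C. elegans touch neurons, that dose roughly doubles the moving fraction relative to drug-free membrane restraint, even within the same device, while lowering anterograde speed by about a quarter. No single correction can repair both measures. The evidence is narrow, so she should check C. briggsae directly by comparing stage-matched larvae under a microfluidic membrane, levamisole, and both, at constant device pressure. If the combined group resembles the drug-only group, the drug explains any gap. Her reference values should come from the drug-free recordings.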